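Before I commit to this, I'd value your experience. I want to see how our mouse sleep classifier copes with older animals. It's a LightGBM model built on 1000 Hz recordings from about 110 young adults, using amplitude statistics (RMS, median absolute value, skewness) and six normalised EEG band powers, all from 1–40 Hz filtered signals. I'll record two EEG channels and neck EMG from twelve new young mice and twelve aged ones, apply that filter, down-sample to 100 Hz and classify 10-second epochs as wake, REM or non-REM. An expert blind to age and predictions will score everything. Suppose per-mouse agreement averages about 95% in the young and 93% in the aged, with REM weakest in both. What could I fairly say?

The first thing I'd think through is the change in sampling rate, since the model learned at 1000 Hz and will be given 100 Hz. That would matter if its features depended on frequencies you were discarding, or on the number of samples in an epoch. Sampling at 100 Hz preserves content below 50 Hz, and you filter to 1–40 Hz first, just as in training. The fast EMG activity that 100 Hz cannot represent was therefore never available to the model. Each epoch still holds 1,000 samples, plenty for RMS, median absolute value and skewness, none of which scales with sample count. Ten seconds gives the same frequency resolution at either rate, and normalised band powers should barely move.

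Your young mice bear that out. They are new animals passing through the same down-sampled pipeline, and 95% agreement is about what two experienced scorers might reach with each other. The aged mice share that processing, so I wouldn't attribute the difference between groups to it.

As for the two-point gap, it amounts to disagreement on 7% of epochs instead of 5%. Older mice tend to have more fragmented sleep, giving more epochs that straddle a transition, so a small drop would be unsurprising. Whether it is distinguishable from zero depends on the spread between animals, so give the difference with a confidence interval, using twelve mice per group. REM being weakest in both is also expected, because it is scarce, comes in short bouts and has a wake-like EEG. Report its precision and recall alongside overall agreement.

You could fairly say that the classifier, trained on young adults, generalises well to aged mice without retraining under your recording conditions. It agrees with a blinded expert on about 93% of epochs, against 95% in young mice, with REM the least reliable stage at both ages.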